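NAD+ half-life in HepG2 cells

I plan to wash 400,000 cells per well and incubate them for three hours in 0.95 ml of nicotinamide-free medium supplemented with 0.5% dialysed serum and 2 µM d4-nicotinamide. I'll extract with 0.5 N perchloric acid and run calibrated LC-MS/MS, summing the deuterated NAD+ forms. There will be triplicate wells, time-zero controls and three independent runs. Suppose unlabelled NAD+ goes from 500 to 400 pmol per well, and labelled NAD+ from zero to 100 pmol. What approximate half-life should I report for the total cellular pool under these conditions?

Report a half-life of about 9 hours.

The total pool stays at 500 pmol per well, so synthesis balances consumption and the unlabelled NAD+ can be treated as decaying exponentially. After three hours, 80% remains. The rate constant is therefore ln(500/400)/3 = 0.074 per hour, and the half-life is 0.693/0.074, or about 9.3 hours. The labelled pool agrees, having reached 20% of the total. The corresponding turnover is about 37 pmol per well per hour.

NAD+ breakdown does release unlabelled nicotinamide, and rebuilding it into NAD+ would make turnover look slower. To matter, it would have to become a substantial share of the precursor. Your medium contains 0.95 ml × 2 µM = 1,900 pmol of tracer, against roughly 100 pmol of unlabelled nicotinamide released over the whole incubation. Nicotinamide exchanges readily across the cell membrane, so the released material is diluted into that reservoir. It would make up roughly 5% of the precursor by the end and 2–3% on average. Correcting for that would shorten the half-life by only about a quarter of an hour, which is probably less than your variation between runs.

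Calculate the half-life separately for each of the three runs, using its own time-zero wells, and report the mean and spread. For the numbers given, that is approximately 9 hours for total cellular NAD+ in this medium.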